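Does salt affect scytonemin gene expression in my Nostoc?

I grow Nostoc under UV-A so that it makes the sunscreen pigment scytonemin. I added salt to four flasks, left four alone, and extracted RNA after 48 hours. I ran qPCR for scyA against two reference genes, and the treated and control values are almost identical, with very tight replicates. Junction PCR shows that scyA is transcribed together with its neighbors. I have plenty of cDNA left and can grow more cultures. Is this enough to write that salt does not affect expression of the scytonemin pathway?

Assay the other cluster genes from your leftover cDNA before you write that. For now, you can say only that scyA showed no detectable change at 48 hours.

Co-transcribed genes can move in opposite directions under one stress. Internal promoters, early termination and unequal RNA decay could each do this, and your junction PCR rules out none of them. Your tight replicates tell you that you measured scyA precisely, but they cannot vouch for its neighbors. Here is what I would do.

1. Write down each gene's job, whether synthesis, tailoring, transport or regulation.
2. Give each gene its own amplicon. This matters most. If you cannot afford them all, cover every role and transcription unit, include several synthesis genes, and narrow your claim to match.
3. Repeat the experiment, harvesting both groups at the same hour each day through salt exposure and, ideally, after washout.
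4. From each harvest, measure scytonemin per cell and a stress indicator such as photosynthetic yield. These may trail the RNA by about a day.
5. Provided efficiencies are close to 100%, calculate ΔCq = target Cq − mean reference Cq, then log2 fold change = control ΔCq − salt ΔCq. Plot each gene over time with confidence intervals, without averaging genes together.
6. Fit `dCq ~ gene * salt * day + (1|flask) + (1|RNA_sample)`. Terms containing both gene and salt reveal divergence. One significant gene beside a nonsignificant one does not establish it.
7. See whether salt shifts the Cq gap between two apparently disagreeing genes, which removes reference error. Confirm surprises with a second amplicon.

You can claim no effect if every gene's interval excludes a meaningful change. If the genes disagree, report each and say which follow the pigment. Evidence on how common this is remains thin, so scyA may prove a good marker, and this comparison will tell you.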